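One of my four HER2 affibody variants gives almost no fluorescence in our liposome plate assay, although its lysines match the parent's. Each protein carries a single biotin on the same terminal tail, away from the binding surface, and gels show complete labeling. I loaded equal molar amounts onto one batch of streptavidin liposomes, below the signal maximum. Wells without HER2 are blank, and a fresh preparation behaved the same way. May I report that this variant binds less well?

Reading low fluorescence as weak binding is standard, but it can mislead when variants are coupled randomly through their amines. There, substitutions can erase the signal despite matching lysines, probably by changing loading or orientation. Your proteins all attach through the same single biotin, so that cause is absent.

Go ahead with the usual reading. Subtract each protein's background, divide by the corrected parent signal, and report reduced binding with the variation between replicates. Describe it as binding in a multivalent assay, since liposome fluorescence does not give a dissociation constant.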